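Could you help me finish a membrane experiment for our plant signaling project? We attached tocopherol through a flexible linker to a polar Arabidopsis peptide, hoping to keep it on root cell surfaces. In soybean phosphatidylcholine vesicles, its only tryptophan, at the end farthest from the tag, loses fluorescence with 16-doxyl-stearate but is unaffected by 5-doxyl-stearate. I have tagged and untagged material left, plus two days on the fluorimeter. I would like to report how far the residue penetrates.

Spend those days measuring water exposure and binding, and assign no depth from the doxyl data. The 16-doxyl label can probably bend back to meet a surface tryptophan, while a buried one would normally be dimmed by both labels.

On day one, titrate both peptides with acrylamide, in buffer and with vesicles, exciting at 290 nm. Plot unquenched over quenched intensity against acrylamide concentration to get the slope, Ksv. Collect quencher-free spectra too. Claim burial only if Ksv falls sharply, well beyond the untagged control's drop, and the spectra agree by turning bluer and usually brighter. A largely preserved slope and emission around 350 nm indicate exposure.

On day two, exclude the possibility that the peptide simply stayed in solution. Titrate it into di-8-ANEPPS-labeled vesicles and look for a saturable change in the 455/525 nm excitation ratio, detected at 670 nm. Also verify 5-doxyl incorporation, since chain bending is an unproven and incomplete explanation.

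If the peptide binds and remains accessible, report tocopherol inserted and tryptophan at or just above the headgroups.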